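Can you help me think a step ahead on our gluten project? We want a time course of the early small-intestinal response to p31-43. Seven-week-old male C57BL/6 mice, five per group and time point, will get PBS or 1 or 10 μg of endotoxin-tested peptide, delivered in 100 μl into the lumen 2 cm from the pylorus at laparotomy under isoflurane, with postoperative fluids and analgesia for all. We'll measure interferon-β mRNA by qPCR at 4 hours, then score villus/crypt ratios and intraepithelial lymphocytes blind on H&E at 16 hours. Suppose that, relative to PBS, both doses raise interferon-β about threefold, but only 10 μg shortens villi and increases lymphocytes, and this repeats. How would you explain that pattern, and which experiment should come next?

Let's start with what the groups share. Laparotomy and injection can inflame the gut, so could they explain the damage? They would have to hit the 10 μg mice consistently harder, yet PBS and 1 μg mice get the same operation and volume. Surgery might still prime the response, but that would limit how far we generalise to oral exposure, while leaving the peptide responsible for the difference. We could check that later by gavage.

Next, we should ask whether equal mRNA at 4 hours means equal interferon exposure. The higher dose might sustain production for longer, which one time point would miss. That is plausible enough to measure, though it leaves the early result intact.

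Now we can draw two dose-response curves. Interferon-β induction has plateaued by 1 μg, while damage needs more peptide. The early rise is therefore insufficient by itself, but interferon could be either a necessary partner or a bystander.

Our best explanation is that 10 μg engages a second, higher-threshold process, such as epithelial stress or inflammasome activation. Next we should give PBS or 10 μg to mice pretreated with IFNAR1-blocking antibody or isotype control, score histology at 16 hours, and confirm blockade using interferon-stimulated genes. We can include scrambled peptide for sequence specificity, and compare both doses at 4 and 8 hours for interferon-β, cleaved caspase-1 and mature IL-1β. Protection would show that type I interferon signalling is required, while unchanged damage despite effective blockade would point to a parallel pathway.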